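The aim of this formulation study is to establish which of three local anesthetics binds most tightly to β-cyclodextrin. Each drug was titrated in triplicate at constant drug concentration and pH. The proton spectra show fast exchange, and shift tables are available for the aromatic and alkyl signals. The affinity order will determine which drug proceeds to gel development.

The primary outcome will be one shared Kd per drug. The drugs lack equivalent probes, and selecting a single signal from each could reverse their order.

We will first fit every resolved, nonexchanging proton individually to δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P). Here P is total drug, L is total cyclodextrin, and S = P + L + Kd. These diagnostic estimates will not be averaged, since small or almost linear responses often produce extreme values.

Where disagreement is absent or confined to such responses, we will fit all of a drug's curves with a common Kd and present the individual estimates beside it. Where large, saturating responses differ, with bootstrap intervals for their log Kd differences excluding zero, we will check for artifacts and report each apparent Kd. A drug showing no curvature will remain unranked.

We will declare one drug the tighter binder only if that holds after every single-proton deletion. Although pooling is supported for cyclodextrin–drug complexes at roughly 0.1–1 mM, we will check the leading pair by calorimetry before development.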